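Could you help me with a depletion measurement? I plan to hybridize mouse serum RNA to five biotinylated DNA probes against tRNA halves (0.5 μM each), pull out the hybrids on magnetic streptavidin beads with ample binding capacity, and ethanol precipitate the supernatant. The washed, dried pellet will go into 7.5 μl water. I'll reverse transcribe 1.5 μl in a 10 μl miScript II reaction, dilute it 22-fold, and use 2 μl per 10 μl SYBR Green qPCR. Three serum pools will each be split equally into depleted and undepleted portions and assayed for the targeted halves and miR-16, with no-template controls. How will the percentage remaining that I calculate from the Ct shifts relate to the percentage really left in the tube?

The calculated percentage should track what is really left: with efficient amplification, a 3.3-cycle shift means about 10% remains, and 6.6 cycles about 1%.

Carryover could exaggerate depletion if it hindered the enzymes or masked the target. However, ample beads remove nearly all the probe, washing and drying remove salt and ethanol, and the sample is diluted roughly sevenfold for reverse transcription and 700-fold by the PCR. Any general inhibition or precipitation loss would also register in miR-16.

So your estimate should hold within ordinary qPCR error, for signals clear of the no-template controls. The raw shift gives the overall fraction remaining, and subtracting the miR-16 shift isolates specific depletion.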